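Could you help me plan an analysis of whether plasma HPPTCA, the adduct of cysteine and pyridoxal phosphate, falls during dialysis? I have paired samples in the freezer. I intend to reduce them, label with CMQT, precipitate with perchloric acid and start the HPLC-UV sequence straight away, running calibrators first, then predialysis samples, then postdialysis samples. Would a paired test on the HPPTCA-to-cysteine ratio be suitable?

Yes, but your schedule could hide a fall or create a rise. Leftover CMQT labels HPPTCA slowly after acidification, so its peak grows for about five hours while cysteine barely changes. Your later injections would give higher ratios.

Hold all acidified samples and calibrators for five hours at room temperature, without neutralizing or removing CMQT, then centrifuge. The signal stays stable for at least 48 hours. These timings come from one laboratory, so inject one preparation hourly and again the next day. Then run your pairs on the plateau and compare their log ratios.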